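Dear student,

A quick look at an iron assay would persuade you that a citric-acid-treated fluid holds more magnetic nanoparticles than it does. The acid can dissolve part of each particle, and the assay goes on counting the dissolved iron.

Leaves set a similar trap. Feed maize labelled carbon dioxide for an hour, and the labelled malate overstates the pool serving photosynthesis, probably because slower pools have joined in. Each figure includes more than its name admits. Now to your plan.

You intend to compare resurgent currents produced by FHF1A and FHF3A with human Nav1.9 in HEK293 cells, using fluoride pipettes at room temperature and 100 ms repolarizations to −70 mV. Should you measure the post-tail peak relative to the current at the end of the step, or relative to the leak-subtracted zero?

Your trace is another sum, and crediting it all to resurgence would inflate the answer. Its dissolved iron, or slow malate, is a sustained current that needs no FHF, probably window current. Subtraction therefore sounds sensible. But unlike dissolved iron, this contribution changes during the measurement, growing over tens of milliseconds. Removing its final value takes away current that wasn't yet flowing at the peak, and should understate both proteins' effects.

Use the leak-subtracted zero, and restrict where you look, because Nav1.9 resurgence peaks at about 2 ms. Let FHF-free cells define an interval after the tail, starting around 4 ms or earlier, and before the slow current emerges. Divide the maximum there by the peak transient near −30 mV, and tabulate the late current separately.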